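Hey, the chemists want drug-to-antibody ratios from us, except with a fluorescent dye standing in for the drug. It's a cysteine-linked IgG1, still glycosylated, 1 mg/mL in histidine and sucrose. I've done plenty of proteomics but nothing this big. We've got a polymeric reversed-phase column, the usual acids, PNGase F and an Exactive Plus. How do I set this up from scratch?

I'd deglycosylate, reduce and measure the chains separately, since cysteine conjugates fall apart on reversed phase anyway.

Exchange 50 µg into 50 mM Tris, pH 7.5, incubate with PNGase F for 3 hours at 37 °C, then add 20 mM DTT for 30 minutes. Acidify and inject 1 µg, running unconjugated antibody alongside.

For a 2.1 mm column, try 0.3 mL/min, 70 °C and 20 to 50% acetonitrile over 15 minutes with 0.1% formic acid, diverting the sucrose. Scan m/z 800 to 3,500 at 17,500 resolution with 20 eV in-source CID.

Deconvolve all chain peaks in UniDec, then add the intensity-weighted average dye counts for light and heavy chains and double the sum. Include +18 Da hydrolysed maleimide forms, and cross-check by absorbance, correcting A280 for the dye.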